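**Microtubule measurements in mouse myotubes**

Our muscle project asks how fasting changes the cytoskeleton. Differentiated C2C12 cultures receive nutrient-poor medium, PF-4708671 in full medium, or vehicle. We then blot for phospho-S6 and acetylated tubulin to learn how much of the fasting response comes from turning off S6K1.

1. Add phospho-Thr389 and total S6K1 blots, because fasting lowers this phosphorylation while the drug raises it.
2. Confirm inhibition with phospho-S6, since a stronger Thr389 band does not indicate failure.
3. Express acetylated/total α-tubulin relative to vehicle. Anticipate a drop with drug, which may deplete the dephosphorylated S6K1 that favors acetylation. This direction needs confirming in myotubes.
4. Never calculate S6K1's share of the fasting response from the drug arm, because the treatments leave the kinase in different states.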